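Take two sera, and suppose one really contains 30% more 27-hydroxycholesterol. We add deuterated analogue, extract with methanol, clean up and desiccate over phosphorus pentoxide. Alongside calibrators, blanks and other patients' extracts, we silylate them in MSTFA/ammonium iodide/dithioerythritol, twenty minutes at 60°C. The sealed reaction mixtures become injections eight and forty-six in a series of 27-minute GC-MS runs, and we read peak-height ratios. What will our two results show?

Because we add the deuterated analogue first, anything lost during extraction, clean-up or drying is lost from analyte and standard in nearly the same proportion, and their ratio survives. With dry extracts and this strong silylating mixture, twenty minutes at 60°C is enough to convert both to their bis-trimethylsilyl ethers.

Our two injections are 38 runs apart, so the second vial waits about 17 hours longer than the first. Could its derivative decay enough to distort the comparison? Trimethylsilyl ethers can hydrolyse, but that takes water, and ours were dried over phosphorus pentoxide and sit sealed in excess MSTFA, which consumes stray moisture. They should comfortably last overnight. Moreover, to erase a 30% difference, the richer sample would have to lose about 23% of its analyte relative to its deuterated standard, and the two react essentially alike. Any modest loss would shrink both peaks together, as would a drift in injection volume or detector sensitivity. They also elute almost together, so any peak broadening late in the series lowers both heights similarly.

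We can therefore read both ratios against the calibrators, whichever serum went first. The richer serum will come out about 30% higher in 27-hydroxycholesterol, give or take ordinary assay scatter of roughly a few per cent.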